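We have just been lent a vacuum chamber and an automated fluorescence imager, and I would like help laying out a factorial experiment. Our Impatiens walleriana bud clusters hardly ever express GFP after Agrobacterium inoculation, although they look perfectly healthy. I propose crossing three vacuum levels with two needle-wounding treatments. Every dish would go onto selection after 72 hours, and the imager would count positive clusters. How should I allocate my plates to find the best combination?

Spend those plates on the factor you have held constant. At 72 hours this tissue yields very little, whereas six to seven days can bring expression to around a third of clusters. Healthy, clean explants are a reason to try waiting before injuring them.

Assign four plates of ten clusters to each of three, five, six, seven and nine days of co-culture, and run the whole design twice. After inoculation, pipette away the suspension. Use 100 mm dishes containing only filter paper and about 40 µL of inoculation medium, kept dark at 24°C. Such scant moisture curbs Agrobacterium for up to ten days, which gives the longer treatments a fair chance. Check that the clusters do not shrivel.

Start selection as each period ends, but image all groups on one day counted from inoculation. Note browning and overgrowth too. Pick the earliest transfer that combines near-peak expression with sound regeneration.

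I expect six days, though the evidence is slim and no gain beyond seven is established. Bring in the vacuum chamber only if expression stays poor.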